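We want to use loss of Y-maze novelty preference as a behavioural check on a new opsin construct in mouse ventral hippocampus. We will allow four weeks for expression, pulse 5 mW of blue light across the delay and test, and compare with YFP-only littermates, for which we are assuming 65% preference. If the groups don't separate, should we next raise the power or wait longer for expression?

Both options assume that your reference animals are unaffected by everything they share with the treated ones. When the shared procedure produces the same outcome as the treatment, the comparison cancels a real effect. Cell biologists meet this when a supposedly harmless fluorescent tag kills fragile cells, so that a toxic protein measured against it looks benign.

Your equivalent of the tag is the light. If it removes preference unaided, you could discard a perfectly good construct.

Delay-and-test illumination can take opsin-free mice to about 50%, even when they reach 65% after sample-phase light. Visual distraction is the probable cause, so more power might make matters worse. First test the YFP group against chance. If it is near 50%, cover the connector and implant and habituate mice to flashes outside the maze. Neither fix is proven, so pilot tethered, opsin-free mice under no light, sample-phase light and your schedule. If yours still leaves no clear preference, move stimulation to the sample phase, accepting that you will then be probing encoding.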